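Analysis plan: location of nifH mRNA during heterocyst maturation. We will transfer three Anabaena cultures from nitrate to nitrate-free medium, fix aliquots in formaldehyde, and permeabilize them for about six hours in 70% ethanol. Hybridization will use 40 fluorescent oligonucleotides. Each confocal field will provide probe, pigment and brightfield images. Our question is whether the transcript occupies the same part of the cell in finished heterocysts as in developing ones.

**Sampling.** We will collect at 12, 18, 24, 32, 40 and 48 hours, and an empty sample will not end collection. Labeling can disappear around one day and return in mature cells around two, probably because the envelope is tightest when new. A conventional 24-hour endpoint could therefore leave us with no mature cells to analyze.

**Classification.** A scorer blind to probe signal will call weakly pigmented cells mature if they have thick envelopes, and developing otherwise. Being labeled will never count as evidence that a cell is young.

**Outcomes.** For each class and time, we will divide labeled cells by cells scored, setting thresholds from unprobed cells of the same stage. Localization will be compared between early developing cells and late mature cells.

**Blank samples.** We will infer reduced expression only if a ribosomal RNA probe enters that cell class and an independent transcript assay agrees.

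**Limitations.** Support for this schedule is narrow, so our intermediate samples will locate recovery under our conditions. Conclusions will apply to labeled mature cells, which may not represent all heterocysts.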